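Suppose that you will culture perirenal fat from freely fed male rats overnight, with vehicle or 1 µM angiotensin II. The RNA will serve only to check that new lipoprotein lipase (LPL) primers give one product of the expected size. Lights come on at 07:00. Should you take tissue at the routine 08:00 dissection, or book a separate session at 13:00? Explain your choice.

Model answer: Living tissue is being moved from a changing environment into a standard test. It can retain its earlier state, which matters whenever the conclusion depends on how strongly it responds. In this fat, angiotensin II lowers LPL mRNA after collection six or twelve hours into the light period, but not detectably after collection at lights-on, even in fed rats. The 08:00 explants may therefore respond poorly.

However, this question concerns only what the primers amplify. Fat contains plenty of LPL transcript whether or not the hormone suppresses it, and the amount does not change the product's length. I would use the routine dissection, culture as planned, make cDNA, and look for a single band of the expected size on a gel.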